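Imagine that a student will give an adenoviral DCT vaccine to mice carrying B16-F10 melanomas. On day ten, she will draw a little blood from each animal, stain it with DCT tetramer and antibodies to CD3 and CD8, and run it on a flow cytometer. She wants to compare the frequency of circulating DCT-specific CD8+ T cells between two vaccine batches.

Question 1. When does tetramer staining give a misleading count in this model?

Answer. It does so in dissociated tumors, where it finds fewer DCT-specific cells than intracellular IFN-γ staining. Dividing by that low count makes impaired tumor responders appear healthy. Tumor work therefore calls for both counts, with function judged by peptide sensitivity, cytokine per cell and degranulation.

Question 2. Does the student need a second assay to make up for that shortfall?

Answer. She does not, because she is sampling blood, where tetramer shows no such shortfall in this model. The presence of a melanoma elsewhere in the animal does not change that. Her question concerns the frequency of circulating cells, which tetramer counting can reasonably answer.

Question 3. How should she obtain her result?

Answer. She should stain all samples under the same conditions, gate on live, single CD3+ CD8+ cells, and set the tetramer boundary with blood from unvaccinated mice. She should then calculate the tetramer-positive percentage of CD8+ cells for each mouse and compare the batches on those values.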